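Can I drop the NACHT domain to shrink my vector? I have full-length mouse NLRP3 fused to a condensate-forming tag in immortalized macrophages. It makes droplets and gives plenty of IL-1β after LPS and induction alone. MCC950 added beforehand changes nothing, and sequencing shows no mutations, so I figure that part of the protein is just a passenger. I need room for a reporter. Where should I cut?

Hold off on cutting, because that result does not show that NACHT is dispensable. MCC950 stabilizes closed NACHT, and a tag that packs NLRP3 into active droplets probably loosens that state. An unmutated fusion can therefore ignore the drug, even with pretreatment, and still need the domain.

The most useful test is to try inhibitors that work differently. Add CY-09 (1.5–6 µM) or oridonin (0.5–2.5 µM) 30 minutes before LPS and inducer, harvest about 11 hours later, and express IL-1β as a percentage of that construct's vehicle value. Trust only doses that spare a trimerized pyrin domain, which signals without NACHT and so exposes nonspecific effects. Also make a Walker A mutant of your fusion to disable ATP binding, and check your MCC950 on nigericin-stimulated wild-type NLRP3.

If the other drugs work and the mutant is silent, as I expect, keep NACHT. If nothing inhibits and the mutant still signals, the tag may simply gather pyrin domains, and truncation is worth trying. Few fusions have been characterized, so let your own controls decide.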